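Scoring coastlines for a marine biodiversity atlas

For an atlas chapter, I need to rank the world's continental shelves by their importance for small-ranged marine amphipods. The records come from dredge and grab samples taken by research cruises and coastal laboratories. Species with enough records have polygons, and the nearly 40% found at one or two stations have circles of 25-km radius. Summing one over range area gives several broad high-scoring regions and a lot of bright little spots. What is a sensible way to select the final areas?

Best answer: A species recorded at one station usually has a far larger range than the circle drawn around that station. Dividing by the circle's area therefore exaggerates its rarity and piles the excess exactly where the ship stopped. Your circles cover about 1,960 km², so each carries some fifty times the per-cell weight of a 100,000-km² range. Many of your bright spots may just be sampling stations, and you should fix the weights before selecting anything.

Retain all the amphipods, but replace 1/A with 1/(A + c), where A is range area. Try c = 60,000 km² first. The fiftyfold contrast shrinks to about 2.6, while a one-station species still counts about 17 times as much as one spread over a million km². By comparison, flooring A at two circles would leave a contrast of about 25. The correction only works when it is many times larger than the circles.

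Sum the new weights on an equal-area grid and take the best tenth of shelf area as provisional centers. Do this for constants of 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km², since stability among small values alone proves little. You want the lowest constant that dims most station-sized spots without losing compact centers supported by thorough surveys. Flag any area whose status hinges on that decision.

Do not skip the comparison. The 60,000 figure is a visually chosen value from land, untested against true ranges. Amphipods that disperse poorly may need a lower one, because all ranges far below c get nearly identical weights.

Lastly, see whether the centers still follow smoothed record density. You can model log rarity with a random forest using density, ocean climate, depth, marine realm and fish rarity, tuned on spatially separated folds. Predicting with density fixed at its maximum suggests which centers owe their rank to effort. Present any newly predicted ones as destinations for future cruises.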